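A hasty reader, seeing a protein's chromosome binding unchanged after its cofactors are destroyed, would call the cofactors dispensable. Yet destroying them can increase production of that protein from an introduced gene, and the surplus possibly conceals weaker binding.

The opposite error arises when bacterial promoters are monitored through a reporter enzyme. Oxidants probably damage the enzyme or hinder its synthesis, so strong induction looks feeble. In each case, the treatment alters something on which the measurement depends.

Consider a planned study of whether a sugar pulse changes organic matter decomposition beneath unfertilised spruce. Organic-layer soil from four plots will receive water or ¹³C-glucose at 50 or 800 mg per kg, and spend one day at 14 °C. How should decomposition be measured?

The natural choice, native CO₂, depends on metabolism that the treatment can redirect. Glucose takes the oxidant's position, and respiration the reporter's. Microbes probably favour the sugar for energy while degrading organic matter for nitrogen, so an acceleration could be recorded as a decline. The bacteriologist can turn to messenger RNA, but soil offers no equally direct substitute, and two imperfect measures are needed.

Because native respiration can fall while gross nitrogen mineralisation rises severalfold, pair ¹³CO₂ partitioning with ¹⁵N pool dilution. Give matching jars 3 mg N per kg as ¹⁵NH₄Cl, and extract at 0, 4 and 24 hours. With M as ammonium-N per soil mass and E as its atom% excess, the gross rate over time t is:

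[(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Subtract the controls from each flux separately, and report decoupling wherever the signs disagree.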